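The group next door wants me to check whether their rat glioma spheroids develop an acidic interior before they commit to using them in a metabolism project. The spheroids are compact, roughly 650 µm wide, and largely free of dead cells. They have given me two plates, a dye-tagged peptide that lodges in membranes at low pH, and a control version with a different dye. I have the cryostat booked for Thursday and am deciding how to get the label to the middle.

The obvious first move is to cut the spheroids open before staining, on the assumption that a sticky peptide will never label the center. That would disrupt the gradient I want to see. With this reagent, pHLIP variant 3, time should do the work, probably because peptide inserted under acidic conditions stays put and accumulates.

So I will leave them whole in 2 µM probe for 24 hours, with non-inserting K-pHLIP in parallel wells. After washing and fixing in 4% paraformaldehyde, I will cut 5 µm equatorial cryosections and measure background-subtracted intensity in 20 µm shells.

I anticipate a moderate rim with both peptides, a dip near 50-100 µm, and a much brighter core with the probe alone. That inner rise marks acidity. To allow for the two dyes, I will compute S(d) = P(d) − K(d) × P(rim)/K(rim), for probe P, control K, and depth d.

I am extrapolating from one colorectal line. Should the glioma centers stay faint, I will vary labeling time and diameter to tell inadequate delivery from weak acidification.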